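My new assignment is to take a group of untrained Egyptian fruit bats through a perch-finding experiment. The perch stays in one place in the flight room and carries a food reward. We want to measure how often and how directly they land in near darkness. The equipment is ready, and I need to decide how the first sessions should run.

I should teach the task with the room lit, at around 28 lx, and darken it afterward. Using test lighting throughout sounds consistent, but beginners may never learn the location that way, probably because they need to see the layout before they can remember it. Once each bat manages 80% success on two consecutive days, I'll switch to test lighting, keep the perch exactly where it was, and retrain to that same threshold before testing. The evidence is modest, so I'll watch individual learning curves to confirm that the skill carries over.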